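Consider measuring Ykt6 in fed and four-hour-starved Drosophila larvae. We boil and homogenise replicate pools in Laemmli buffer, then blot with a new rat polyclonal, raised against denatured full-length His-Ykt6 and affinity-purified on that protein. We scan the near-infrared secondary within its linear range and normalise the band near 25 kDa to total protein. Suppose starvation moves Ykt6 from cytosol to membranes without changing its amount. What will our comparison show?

We expect the same Ykt6 signal in fed and starved larvae, because a whole-animal lysate reports the total amount wherever the protein sits.

That expectation would fail if we recovered or detected the membrane-bound form less efficiently than the cytosolic one. Ykt6 attaches to membranes through C-terminal lipid groups and changes from a closed to an open conformation, so a mild extraction or a conformation-sensitive antibody could make relocation look like a change in abundance. However, boiling and homogenising in Laemmli buffer dissolves membranes, dissociates SNARE complexes and unfolds both forms. Our polyclonal was raised and purified against the denatured full-length protein, so it should recognise multiple epitopes regardless of the earlier conformation or lipid attachment at one end. Scanning within the linear range keeps the signal proportional to the amount loaded.

We should therefore see a band near 25 kDa with a normalised starved-to-fed ratio close to 1, within replicate scatter. The move to membranes will be invisible on this blot, and we would need fractionation or imaging to see it.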